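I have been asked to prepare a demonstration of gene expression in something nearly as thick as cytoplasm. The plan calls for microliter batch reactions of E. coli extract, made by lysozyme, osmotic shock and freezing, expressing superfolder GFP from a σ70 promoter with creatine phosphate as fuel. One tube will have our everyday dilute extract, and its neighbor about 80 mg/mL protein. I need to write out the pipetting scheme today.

I can't share one master mix between these tubes. Thicker extract needs more nucleoside triphosphates, presumably because it spends them faster. On our everyday amounts, the thick tube would make only about 20% as much GFP as its neighbor. Twice as much of all four nucleotides roughly triples its yield, though I shouldn't promise that it will beat the dilute tube. That same supplement inhibits dilute extract. I'll write down standard levels for the dilute tube and, for the thick one, 2.0 mM each ATP and GTP with 1.34 mM each CTP and UTP.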